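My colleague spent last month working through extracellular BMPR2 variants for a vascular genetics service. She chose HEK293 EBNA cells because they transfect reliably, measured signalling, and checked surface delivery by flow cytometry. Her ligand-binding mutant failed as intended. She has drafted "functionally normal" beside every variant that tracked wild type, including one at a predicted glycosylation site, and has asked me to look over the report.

The normal calls should wait for confirmation in other cells. A production line can let a faulty receptor reach the surface and signal, possibly because it folds difficult proteins well. Her two measurements share that host, so their agreement does not settle the matter. Nor does her control, since a receptor that cannot bind ligand fails anywhere. The glycosylation-site change deserves particular attention, as would changes at cysteines or buried positions.

She should repeat all the passing variants in endothelial cells and an unrelated non-production line, such as a liver-derived one. Each needs wild type, empty vector, benign variants, the binding mutant and ideally a mild folding mutant, which must show its defect. After correcting for transfection, she should compute (variant − empty vector)/(wild type − empty vector) and judge it against that host's controls. Two passes mean normal, two failures mean damaging whatever HEK293 EBNA showed, and anything else is host-dependent or indeterminate.

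Support for this masking is slight, and its frequency is unknown. Running her original line alongside, with identical constructs, readout and timing, would show whether it affects her panel.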